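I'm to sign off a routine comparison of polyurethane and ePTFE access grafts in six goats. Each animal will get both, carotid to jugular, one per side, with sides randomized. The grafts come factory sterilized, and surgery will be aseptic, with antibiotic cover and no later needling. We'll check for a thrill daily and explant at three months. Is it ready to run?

Infection is the usual worry with access grafts, but sterile implants that are never needled give me little to add there. What bothers me is that we intervene on both halves of a shared drainage system. Such a system copes with one obstruction by diverting flow. With two, pressure can build in the tissue upstream.

Upstream of these veins is the brain. If each graft thickens its own outflow, the head could become congested while I still feel two thrills and record that all is well. We could lose the goat before either graft closed.

With ePTFE and engineered grafts alike, both jugulars can narrow in roughly a month, causing brain edema severe enough to require euthanasia. Not every lab sees this, and for polyurethane I can only suspect it, so I need images of the veins themselves.

I won't sign yet. I'll ask for a single graft per goat, with material and side randomized and the other jugular preserved, and more animals to support the comparison. We'll scan both outflows weekly. Narrowing on both sides will mean prompt veterinary review for the brain's sake, and dullness, head swelling or ataxia will be an emergency.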